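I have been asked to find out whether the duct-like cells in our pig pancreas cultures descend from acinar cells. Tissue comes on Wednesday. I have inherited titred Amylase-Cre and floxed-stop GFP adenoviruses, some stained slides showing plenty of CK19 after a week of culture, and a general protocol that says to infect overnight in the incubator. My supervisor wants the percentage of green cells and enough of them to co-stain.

My label depends on amylase promoter activity, and the change I am studying switches that promoter off. If pig cells behave like human ones, a night at 37°C will drain away the activity I need while the vectors are still arriving. Human acinar cells stay differentiated at 4°C and can still be transduced by adenovirus, so the key is a long cold exposure followed by warmth for expression.

I cannot assume this carries over to pigs. Even the human evidence is slim, and a labelling rate approaching 30% is only a hope here. I will split one pancreas between cold and warm overnight exposure.

On Wednesday I will give the clusters two PBS washes, settling them for five minutes each, without dissociating them. The cold portion goes into chilled serum-free Advanced RPMI plus antibiotics. I need a multiplicity of 100 for each virus, which makes each volume 100 × cells ÷ infectious titre. Then it sits at 4°C until Thursday. I must not cut this to an afternoon, because short cold exposures can do worse than warm ones.

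On Thursday I will wash away free virus and plate in medium with 5% fetal bovine serum, allowing about 10 mL per 100 µL of settled tissue. Everything then stays at 37°C, with fresh medium every two days. A lack of green that morning will mean nothing. I will count GFP-positive cells per nucleus on Tuesday, after five warm days.

I need two further controls. Constitutive GFP adenovirus will show whether delivery works in pig cells. If it does and my label fails, I will suspect the promoter. Reporter alone will show any GFP made without Cre.

Finally, I will stain an early sample to check that the first green cells are acinar. Later on, amylase loss and the arrival of CK19 and SOX9 would make that impossible to judge.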